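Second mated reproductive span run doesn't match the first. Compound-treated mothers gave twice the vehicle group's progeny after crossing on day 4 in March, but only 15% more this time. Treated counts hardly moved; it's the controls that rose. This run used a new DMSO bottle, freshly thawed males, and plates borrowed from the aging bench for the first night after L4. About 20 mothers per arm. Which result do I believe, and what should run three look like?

I wouldn't trust either effect size yet, but run two is the more suspect because of the borrowed plates. Ask whether they contained FUdR, as aging plates often do, and at what dose. Sustained exposure sterilizes, but about a day on 25 µM at the start of adulthood, followed by plain plates, can increase the progeny from day 4 crosses. One night may well have done that to your controls. Why the treated counts held still is less certain, but your compound may do something similar, or those mothers may already be at a ceiling. Few larvae or many dead eggs on days 1 and 2 would support exposure. Ask about antibiotics and killed or different bacteria too, since diet affects reproductive span.

The males are next. Poor males in March could have exaggerated the benefit if treated mothers mate more easily. DMSO comes last, although a degraded old bottle could have harmed controls while the compound protected against it.

For run three, split one synchronized population into vehicle and compound arms, each spending the first night after L4 on either your usual plates or the aging bench's. If those contain FUdR, use your own plates with and without that dose instead, which isolates the ingredient, and keep everyone off FUdR from the next morning. Add a vehicle and compound pair with the old DMSO if you still have it, matching concentrations throughout, ideally at 0.1 to 0.2%.

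Start 25 to 30 mothers per arm at your March temperature. Cross individually on day 4 with three to five young males from one stock, at least three generations past thawing, and check those males on a few day 1 partners. Count blind and daily from day 1, including dead eggs and mothers with no progeny. Early counts will show whether the compound extends reproduction or merely postpones it.

If the twofold effect returns only on your usual plates, March stands, and the borrowed plates masked it. If controls are low only with old DMSO, blame the solvent. If they are high everywhere, the smaller effect is more credible. Repeat the final comparison on two more independent batches before quoting a number.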